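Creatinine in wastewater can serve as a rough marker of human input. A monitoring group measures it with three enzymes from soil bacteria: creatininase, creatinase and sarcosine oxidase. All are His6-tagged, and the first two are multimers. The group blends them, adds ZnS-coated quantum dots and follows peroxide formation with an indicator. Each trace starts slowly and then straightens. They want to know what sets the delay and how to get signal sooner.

The delay is the time spent filling intermediate pools. Let creatininase run at a constant rate v0. A downstream enzyme with Michaelis constant Km,j and maximum rate Vj keeps pace when v0 = Vj·Ij/(Km,j + Ij). Its substrate pool is therefore Ij = v0·Km,j/(Vj − v0), provided Vj exceeds v0. Product eventually follows P = v0·t − ΣIj, which crosses the time axis at

τ = Σ Km,j/(Vj − v0).

Passing intermediates between neighbors shrinks the bulk pools and brings signal forward. Because tags attach rapidly and firmly, those neighbors are probably chosen during pipetting. Blending first surrenders that choice. Loading in reaction order should give more flux than blending, and loading backward should give less. This structural picture is unverified and experience varies among labs, so the procedure includes its own test.

1. Add creatininase to dots in buffer, then creatinase, then the oxidase. Mix gently and allow 10 minutes after each. This is the essential change.
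2. Make another version in which a third of the dots precedes each enzyme, with all additions 10 minutes apart. On dots, renewed surface can increase flux further.
3. Prepare blended and particle-free controls with identical enzyme concentrations. Give all four the same final incubation, add creatinine and detection reagents, and read unshaken triplicates. Retain the fastest.
4. Vary the dots at constant enzyme, since more particles build larger clusters. Then select enzyme ratios by simulation, using constants measured on dots because attachment can alter activity.
5. Extend each trace's straight portion to the time axis. Channeling should give an intercept below τ and protect flux from a free enzyme that consumes an intermediate. Loading the enzymes on separate dots and combining them at the last moment should reduce flux.

Expect the advantage chiefly at low nanomolar enzyme and early in the trace. If a step has little driving force and its substrate remains far below Km, channeling may fail there. The remedy is to divide the cascade and supply that intermediate, purified and concentrated, to a second set of clusters.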